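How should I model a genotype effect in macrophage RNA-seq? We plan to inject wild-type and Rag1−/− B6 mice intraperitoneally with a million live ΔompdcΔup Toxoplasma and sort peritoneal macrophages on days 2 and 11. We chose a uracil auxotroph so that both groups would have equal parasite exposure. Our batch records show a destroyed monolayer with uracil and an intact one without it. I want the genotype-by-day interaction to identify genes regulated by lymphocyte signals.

Batch records like these come from offering parasites either abundant uracil or none. They reveal revertants but leave the concentrations in between untested. Your strain can divide at around 1 µM, and at this dose you should expect roughly tenfold expansion in Rag1−/− mice within two weeks while wild-type burdens fall. Your interaction term would mix lymphocyte signalling with parasite load.

Before sequencing, compare your stock's uracil requirement with that of cps1-1, which Rag1−/− mice reportedly tolerate and which needs about 30 µM to start growing.

Filter fresh tachyzoites of each strain and wash twice. Let them invade fibroblasts for an hour without uracil at a multiplicity of 0.1. Rinse, then feed duplicate wells with zero uracil or doubling concentrations from 0.25 to 512 µM. After 32 hours, score 50 random vacuoles per well. From three independent runs, graph mean parasites per vacuole against uracil and locate both the onset of growth and the plateau, widening the range if necessary.

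No threshold guarantees safety, but an onset in the low micromolar range or well below the reference means you should assume growth in vivo. In that case, use the stricter auxotroph.

Then pilot the real dose in both genotypes for four weeks or more, with humane endpoints. Count extracellular parasites and infected cells through day 12, because day 2 will look reassuring either way. Net doublings are log2(recovered/inoculated). Regrow recovered parasites with and without uracil, since continued dependence points to rescue. Add serum IFN-γ, IL-12 and IL-10, as a low burden can accompany dangerous inflammation. These expectations rest on limited evidence, and host uracil is only the likely cause.

You can then fit genotype, day and their interaction, reporting burdens alongside. If you keep ΔompdcΔup, finish by about day 12, before the Rag1−/− mice succumb, and do not attribute differences to lymphocyte signals alone.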